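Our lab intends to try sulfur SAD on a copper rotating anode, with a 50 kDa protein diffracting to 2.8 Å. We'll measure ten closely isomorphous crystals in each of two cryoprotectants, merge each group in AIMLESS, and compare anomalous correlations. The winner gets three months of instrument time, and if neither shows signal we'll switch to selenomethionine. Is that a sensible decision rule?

It ranks samples by a barely measurable difference that must first survive the pooling of many data sets. When errors from pooling are as large as that difference, the score can say more about the processing than the samples.

With copper radiation, your Bijvoet differences will be around 1% or less. In weak multi-crystal sulfur data, AIMLESS can return a correlation near zero despite recoverable signal, probably through imperfect scaling. I can only suspect this for your instrument, but you might choose between two noise values or abandon a workable route.

Test the merging before ranking anything. Give each group's complete, consistently indexed, unmerged data to phenix.scale_and_merge, with Friedel mates separate, so that it scales locally and weights for anomalous differences. Compare half-set correlations with the AIMLESS values at similar multiplicity. A clear rise would implicate the processing, and you should then allocate the time using the Phenix results.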